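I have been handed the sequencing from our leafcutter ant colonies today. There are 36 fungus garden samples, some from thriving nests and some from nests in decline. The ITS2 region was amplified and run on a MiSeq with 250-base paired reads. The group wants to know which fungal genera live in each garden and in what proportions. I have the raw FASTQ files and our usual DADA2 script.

I should quality-trim each read before DADA2 filters anything. In some fungi, including Trichoderma, quality collapses halfway along the read, so their pairs fail filtering or merging. A mold dominating a declining garden could be missing from my table. The default truncQ=2 barely cuts anything, and relaxing maxEE leaves the tails that block merging.

After removing primers, I will run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on every sample, then filter the surviving pairs, learn errors, denoise and merge. Comparing against an untrimmed run will show which genera return and whether long amplicons lose their overlap.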